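Mutating a catalytic aspartate is meant to show whether a membrane protease acts by cutting. I've been reading that the same residue can also help hold and protect an uncut partner. The mutant loses both abilities, and cutting gets undeserved credit. Any part that serves two functions could fool me like that.

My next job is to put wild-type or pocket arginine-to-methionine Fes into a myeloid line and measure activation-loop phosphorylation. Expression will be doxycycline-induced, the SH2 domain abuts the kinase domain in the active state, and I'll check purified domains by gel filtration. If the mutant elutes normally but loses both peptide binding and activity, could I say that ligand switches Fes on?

My arginine is their aspartate, ligand binding is their cutting, and the activating contact is their protective grip. I could overrate binding just as they overrate cleavage. My link is less direct, though: this substitution perturbs interface residues even without ligand, at an unknown cost to activity. I need to see how far the disturbance travels through a domain that still folds.

I'll compare ligand-free ¹H-¹⁵N HSQC spectra of wild-type and mutant SH2 domains, matching buffer, temperature and concentration, and map shifted or missing peaks onto the active interface. If it's affected, I'll claim only that an intact pocket is needed, and test whether phosphopeptide stimulates purified wild-type Fes.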